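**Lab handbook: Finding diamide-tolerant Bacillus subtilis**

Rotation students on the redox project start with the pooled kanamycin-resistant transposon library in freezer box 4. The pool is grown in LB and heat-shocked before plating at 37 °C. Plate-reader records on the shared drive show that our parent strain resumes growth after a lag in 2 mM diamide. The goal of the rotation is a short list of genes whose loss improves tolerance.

The customary shortcut is to put the broth concentration into agar, but with diamide this can suppress every colony, including the mutants you want. Cells in liquid probably share the work of using it up, whereas a plated cell faces constant replacement by diffusion. Steps 1 to 3 therefore matter most.

1. **Pour trial LB-kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide.** The working dose is likely to be about ten times lower than in broth, although that estimate may not hold across strains. Use them promptly, because light and heat destroy diamide.
2. **Spread 100 µL of undiluted, heat-shocked culture at OD600 near 3.** The trial must mirror the screen, since density and pretreatment may move the threshold.
3. **At 40 hours, choose the dose with discrete colonies and no satellites.** Twofold too little can let weak cells through, and twofold too much can leave nothing. If growth is confined to the control, decrease the dose. Later colonies may be spontaneous mutants.
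4. **Plan the plate count from the trial's yield.** Using kanamycin-only counts, calculate cells screened as CFU/mL × mL per plate × plates. Turbidity overstates the resistant cells present, and siblings make even this total a ceiling on distinct insertions.
5. **Collect colonies at 16, 24 and 40 hours onto kanamycin agar lacking diamide.** This captures early and late growers and ends the stress.
6. **Assay every isolate in liquid, because most will match the parent.** Combine 10 µL of overnight culture with 200 µL of LB containing 2 mM diamide, and log time to OD600 0.5 for 30 hours. Standardize inocula, since density alters the lag.
7. **Run at least three parental wells on each plate to measure normal scatter.** Advance isolates more than one standard deviation quicker than their mean, ordered by mutant time over parental time.
8. **Identify the insertion sites and test clean deletions at several concentrations.** Some hits will not hold, and rankings can change. Those that hold demonstrate diamide tolerance only.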